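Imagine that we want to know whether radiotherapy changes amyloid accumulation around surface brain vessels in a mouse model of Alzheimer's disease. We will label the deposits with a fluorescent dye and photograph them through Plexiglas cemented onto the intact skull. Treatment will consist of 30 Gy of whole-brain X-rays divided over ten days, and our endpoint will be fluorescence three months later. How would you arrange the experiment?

Most of you would fit the window, photograph the deposits, irradiate and photograph them again. But consider what a dimmer picture would mean. There might be less amyloid, or you might have a poorer view of it. X-rays can compromise a window that is already attached, although that warning has yet to be rigorously tested. Adding shams leaves the ambiguity intact, because their windows never meet the beam.

So reverse the order. Randomly allocate mice of the same age to radiation or sham treatment, then fit the windows and image everyone equally long after surgery. Age matching matters especially here, since amyloid accumulates over time. The skull has still been exposed, so confirm that clarity, reflectance and vessel sharpness match those of controls.

To follow particular deposits from before treatment, you would first need a pilot showing that those optical measures, taken at unchanging settings, hold steady for three months in both irradiated and sham windows. We only need the final burden, so we will treat first and implant second.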